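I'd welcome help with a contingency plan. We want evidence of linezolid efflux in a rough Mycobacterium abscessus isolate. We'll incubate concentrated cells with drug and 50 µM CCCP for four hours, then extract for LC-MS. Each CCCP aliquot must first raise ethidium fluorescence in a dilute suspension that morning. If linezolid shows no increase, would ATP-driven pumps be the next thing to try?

Most people would blame spoiled CCCP, but your same-day check disposes of that. Notice, though, how much changes between check and experiment, including the molecule being measured. An inhibitor proven in one setting can be uninformative in another, and its silence is then mistaken for absence of its target.

With linezolid in M. abscessus, CCCP can show nothing at a dose that raises ethidium, even though knockdown implicates an MmpL from a proton-driven family. Narrowing to ATP-driven pumps would steer you past it. Cell density, incubation time and substrate differences are all possible explanations, and none is established.

Bring the two assays' conditions together, but keep proton-driven candidates even if the null persists. Your next experiment should be CRISPR interference against transporters from several families, concentrating on those whose knockdown sensitizes cells. After 18–24 hours of depletion, fix half of each culture for an hour in 4% paraformaldehyde, and measure linezolid in both halves. Look for a rise over undepleted cells that disappears with fixation. Then add back active or transport-inactive protein. Judge rescue by drug accumulation, because even inactive protein can partly restore growth.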